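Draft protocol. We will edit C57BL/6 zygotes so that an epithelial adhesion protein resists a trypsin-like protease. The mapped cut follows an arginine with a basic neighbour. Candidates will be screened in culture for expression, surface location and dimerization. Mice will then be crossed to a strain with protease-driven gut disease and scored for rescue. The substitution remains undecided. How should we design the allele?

Comments. Every screen here inspects the material, while the experiment depends on its performance. Being made and assembled is easier than working, so such screens pass too many candidates. Zinc-finger preparations likewise can show bright tags and correct bands yet, for unknown reasons, yield no DNA-binding motif.

Here the untested performance is maintaining the gut barrier. A defective allele could reproduce the disease and make cleavage seem irrelevant. Replacing both basic residues with alanines can do this despite normal cell results. The evidence covers one protein, and the damage may reflect either altered structure or loss of necessary cutting.

1. Change only the mapped P1 arginine to glutamine. Leave its neighbour unless substantial cleavage persists.
2. Use culture results only to reject candidates, and measure cleavage in tissue with the protease unrestrained.
3. Compare survival, histology and permeability in otherwise normal homozygotes, wild types, substrate knockouts and protease knockouts. Discard an allele that resembles the substrate knockout.
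4. Score rescue around day five, provided that the disease is evident and the allele alone still gives normal histology.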